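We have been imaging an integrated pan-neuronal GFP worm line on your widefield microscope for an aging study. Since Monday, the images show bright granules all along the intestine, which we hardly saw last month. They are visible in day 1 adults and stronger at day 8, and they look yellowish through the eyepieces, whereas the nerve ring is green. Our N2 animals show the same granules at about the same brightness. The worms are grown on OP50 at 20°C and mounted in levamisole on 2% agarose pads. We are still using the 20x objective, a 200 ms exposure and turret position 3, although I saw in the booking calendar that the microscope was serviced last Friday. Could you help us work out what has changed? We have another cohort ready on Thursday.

Most likely the GFP bandpass cube in position 3 was swapped for a longpass one during Friday's service. The granules are normal gut autofluorescence, which explains the N2 signal and the increase with age, and a longpass filter lets their yellow emission through.

Before Thursday, let's check the cube's emission label. You want about 525/50, rather than one marked LP. The original may simply have moved, so try an N2 slide in the other positions. If the cube is correct, we should check whether the lamp, gain or display scaling changed, though those wouldn't explain the yellow as well.

If we can't restore it in time, measure only the head and subtract age-matched N2. Avoid pooling this week's intensities with last month's, and image a fluorescent reference slide each session.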